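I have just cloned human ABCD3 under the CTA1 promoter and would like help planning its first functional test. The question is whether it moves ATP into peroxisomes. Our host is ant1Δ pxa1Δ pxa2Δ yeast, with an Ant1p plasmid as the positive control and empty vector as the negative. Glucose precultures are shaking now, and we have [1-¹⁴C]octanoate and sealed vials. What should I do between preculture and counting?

Most people would induce with oleate next, but the resulting oleoyl-CoA is an ABCD3 substrate and seemingly competes with ATP. ABCD3 can then look inactive while Ant1p performs perfectly.

Instead, use 2% ethanol for the overnight culture at 28°C, adding neither fatty acids nor Tween 80. This preserves enough oxidative capacity. Wash, incubate for an hour with 10 µM labelled octanoate, and compare labelled CO₂ plus acid-soluble products per cell against identically grown vector. Competition has not been demonstrated directly, so test whether an oleate-supplemented parallel culture shows less improvement.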